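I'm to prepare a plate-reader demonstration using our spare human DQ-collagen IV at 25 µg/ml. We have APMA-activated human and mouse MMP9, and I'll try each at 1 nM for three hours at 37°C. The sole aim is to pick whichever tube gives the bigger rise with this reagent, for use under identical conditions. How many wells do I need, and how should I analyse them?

Here are two versions of an enzyme being ranked on one substrate. Such a ranking can reflect what each will cut, and so misrepresent how much working enzyme each tube holds. It may well do so here, since mouse MMP9 reportedly leaves human collagen IV undigested at 1 nM despite cleaving gelatin. Why is unknown.

For that to mislead me, though, I'd have to infer something about activity in general. I'm only choosing the tube that lights up this reagent. A flat trace disqualifies a tube whether its enzyme is dead or perfectly healthy, so my choice is the same either way.

I'll set up three wells per enzyme and three no-enzyme blanks, with excitation at 495 nm and emission at 515 nm. Then I'll subtract the mean blank slope and take the tube with the larger rise, which I expect to be the human one.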